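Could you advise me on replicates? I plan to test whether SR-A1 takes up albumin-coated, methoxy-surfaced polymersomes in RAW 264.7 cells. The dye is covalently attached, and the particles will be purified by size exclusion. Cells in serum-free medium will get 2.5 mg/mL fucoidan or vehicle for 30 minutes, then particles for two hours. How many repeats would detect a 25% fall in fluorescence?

Free dye is the usual worry, but your covalent label and purification deal with that. I'm more concerned that one reagent defines your effect. If it alters the signal in a second way, repeats only sharpen an estimate of both actions combined. Channel researchers meet this when they link two cysteines with peroxide, which can also cut the current through a lone cysteine, possibly by oxidising it, and so exaggerate the link's effect.

Your bias runs the other way. In these conditions, saturating fucoidan boosts uptake of bare polymersomes, methoxy included, through an unknown mechanism. Real blockade could thus look like no change, however many repeats you ran.

Pilot four groups on three separate days: bare and coated particles, each with fucoidan and vehicle. Wash the cells and keep serum out, so that bare particles stay bare. Subtract cell-only background, take logs of the medians, and estimate the interaction between coating and fucoidan. Then use its day-to-day scatter to choose enough replicates to detect a coated response that falls short of the bare one.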